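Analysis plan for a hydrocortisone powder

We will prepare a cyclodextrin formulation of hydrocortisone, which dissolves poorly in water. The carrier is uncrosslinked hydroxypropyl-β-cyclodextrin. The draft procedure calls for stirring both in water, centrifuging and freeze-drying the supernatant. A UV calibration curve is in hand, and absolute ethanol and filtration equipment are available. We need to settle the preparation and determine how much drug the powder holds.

Stirring in water and freeze-drying the supernatant is the customary first choice, and we will use it.

That routine can fall short with insoluble, crosslinked cyclodextrin networks. Little dissolved drug is available to enter them, and loaded particles may be discarded with the pellet. Such carriers can do much better when soaked in an ethanolic drug solution and filtered off. Our cyclodextrin, however, is uncrosslinked and dissolves in water. It draws hydrocortisone into solution as a complex, so the supernatant contains the product. There is no network to collect on a filter, and ethanol would weaken the binding we need.

The work will proceed in this order.

1. We will stir excess hydrocortisone with a range of aqueous cyclodextrin concentrations, including zero, at room temperature and protected from light. Sampling will continue until the dissolved drug concentration is steady.
2. We will plot dissolved drug against carrier concentration and choose a composition that delivers the required dose.
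3. We will prepare three independent batches at that composition, centrifuge them and filter the supernatants to remove remaining crystals.
4. We will freeze-dry the clear solutions and weigh the powders.
5. We will dissolve a weighed portion of each in the calibration solvent, dilute it into the linear range and read its absorbance against a matching cyclodextrin blank.
6. We will calculate percentage loading as 100 × drug mass / carrier mass, taking carrier mass as dry product mass minus drug mass. The report will give the mean, standard deviation and denominator.
7. We will compare the product with a physical mixture of the same composition by infrared spectroscopy and electron microscopy, and check that it redissolves in water.

We will accept the preparation if loading is reproducible and the powder gives a clear solution at the intended dose.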